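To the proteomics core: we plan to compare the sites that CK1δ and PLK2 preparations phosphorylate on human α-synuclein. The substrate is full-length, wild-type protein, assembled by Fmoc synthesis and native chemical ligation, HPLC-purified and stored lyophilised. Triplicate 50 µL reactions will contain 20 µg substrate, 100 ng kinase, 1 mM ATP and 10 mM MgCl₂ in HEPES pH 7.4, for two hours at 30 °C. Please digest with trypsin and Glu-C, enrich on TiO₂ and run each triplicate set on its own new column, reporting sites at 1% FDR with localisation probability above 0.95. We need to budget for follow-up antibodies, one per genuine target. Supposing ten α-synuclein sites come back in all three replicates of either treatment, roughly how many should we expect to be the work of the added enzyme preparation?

There is no reaction without kinase here, so I need to ask what else could put a reproducible phosphosite on the list. The obvious candidate is phosphate already on the substrate. That would matter for protein from a eukaryotic cell, but this is chemically synthesised wild-type protein that has never met a kinase.

Could synthesis leave something resembling phosphate? Sulfation has nearly the same mass, and sulfonyl protecting groups on arginine can transfer it to hydroxyl residues during Fmoc deprotection. However, human α-synuclein contains no arginine, so that route is closed. ATP and magnesium alone should not phosphorylate these residues appreciably in two hours at 30 °C, and digestion adds no phosphate. Carryover could survive replication, but each triplicate set has its own new column, so neither earlier samples nor the other treatment offers a likely source.

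TiO₂ will also retain the acidic C-terminal peptides without phosphate, but binding alone does not give them the mass shift needed for a site call. A false identification is possible, yet a 1% FDR and detection in all three replicates leave little room for it. Misplacing a real phosphate on a neighbouring residue can recur between runs, though localisation above 0.95 implies, if reasonably calibrated, fewer than about half a misplaced site among ten.

Ten does seem generous when PLK2 strongly favours Ser129 and CK1δ is chiefly associated with Ser129 and Ser87. Still, the protein has 18 serines, threonines and tyrosines, and a long incubation followed by enrichment can reveal very minor products. A contaminating kinase might contribute some, but it would have arrived in the enzyme preparation, which is exactly what I am asked to attribute them to. Low occupancy or doubtful relevance in cells would likewise leave their origin unchanged.

I find no credible source of appreciable background, so I expect essentially all ten to be the work of the added preparation, with an occasional misassignment making it nine. I am confident enough in that to run the experiment as planned and budget for ten antibodies.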